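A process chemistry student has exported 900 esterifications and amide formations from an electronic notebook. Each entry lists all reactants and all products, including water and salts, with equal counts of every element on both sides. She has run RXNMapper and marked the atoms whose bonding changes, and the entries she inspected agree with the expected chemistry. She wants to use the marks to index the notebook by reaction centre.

Question 1. When is RXNMapper a poor choice for locating reacting atoms?

It struggles with substrate–metabolite pairs lacking co-reactants, where it can assign existing atoms to added groups and invent bond changes. Maximum common substructure alignment is the safer start there.

Question 2. Could missing sources cause that error here?

They could not. Her equations balance, so every product atom has a recorded source.

Question 3. How should she proceed?

She should keep RXNMapper and build the index with ordinary spot checks. Its weakness on metabolic pairs gives no reason to switch.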